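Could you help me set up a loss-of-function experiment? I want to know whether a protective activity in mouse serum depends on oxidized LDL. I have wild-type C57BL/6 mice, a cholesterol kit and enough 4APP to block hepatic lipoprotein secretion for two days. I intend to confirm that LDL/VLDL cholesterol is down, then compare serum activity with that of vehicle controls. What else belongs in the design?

Add a direct measurement of the oxidized LDL you hope to remove. In these mice you can expect 4APP to cut LDL/VLDL cholesterol by half, while the LDL you isolate carries almost double the lipid oxidation per unit of protein. Multiplying the two suggests that about as much oxidized LDL remains as before. Your serum could therefore keep its activity even if that activity depends entirely on oxidized LDL.

At the bleed, set aside antioxidant-protected plasma from every animal. Capture apoB, the protein of LDL, and detect oxidized phospholipids with the antibody E06. Use the same plasma volume and dilution for both groups, staying within the linear range, since a saturated well tells you only how oxidized each particle is. Dividing by apoB would lose the total in the same way.

I would try the signal per volume first as the test of depletion. Put its percentage fall beside that of cholesterol. A clearly smaller fall means cholesterol is exaggerating your depletion. Use the kit to show that the drug acted, and wait for the E06 comparison before interpreting serum activity.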